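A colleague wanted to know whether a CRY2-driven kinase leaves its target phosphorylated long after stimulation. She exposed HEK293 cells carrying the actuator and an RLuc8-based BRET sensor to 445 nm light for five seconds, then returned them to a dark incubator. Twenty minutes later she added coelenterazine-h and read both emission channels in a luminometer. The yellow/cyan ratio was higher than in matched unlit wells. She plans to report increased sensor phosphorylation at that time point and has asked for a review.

Her reading is reasonable, and she can proceed with the usual comparison.

Blue stimulation becomes a problem for this reporter when emission is recorded shortly after exposure. With coelenterazine-h present, a few seconds of light near 440 nm can dim RLuc8 and lower cyan more than yellow. The ratio then rises without any signaling, and it recovers within about two minutes. A live recording across that interval would call for a brief 490 nm pulse instead.

Here the cells spent twenty minutes in darkness before the substrate went in. No coelenterazine-h was illuminated, and the measurement came about ten times later than the suppression lasts. That transient dimming cannot explain her result, so she has no reason to change wavelength or discard readings.

She should subtract background from each channel, divide yellow by cyan for each well, and compare lit with unlit wells across independent experiments. She can report the difference and its uncertainty as the sensor response at twenty minutes, keeping 445 nm for the remaining replicates.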